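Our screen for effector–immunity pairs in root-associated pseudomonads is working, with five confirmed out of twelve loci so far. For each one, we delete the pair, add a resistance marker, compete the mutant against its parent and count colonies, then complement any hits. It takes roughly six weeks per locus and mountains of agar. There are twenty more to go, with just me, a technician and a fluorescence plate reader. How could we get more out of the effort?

I'd replace colony counts with fluorescence and build mutants in batches of six to eight. Put constitutive GFP and resistance into each parent once using mini-Tn7, then delete pairs in that background.

Spot 10:1 mixes of unlabelled attacker and prey on agar, compete as usual, resuspend, and dilute into selective broth in 96-well plates. Time to a fluorescence threshold estimates survivors against a dilution series. Include secretion-dead attackers, and validate with your five hits and a few negatives. If pyoverdine background is high, add iron or choose a red reporter.

Save counting and complementation for hits, and start with loci beside vgrG, hcp or PAAR genes. If cloning is still the bottleneck, prescreen effectors with and without immunity in E. coli, accepting that you'll miss some.

Try your seven negatives in E. coli too, exporting predicted periplasmic toxins, since a strain can sometimes resist its own toxin without immunity. Confirm promising pairs by competition against E. coli, using an attacker that still secretes but lacks other effectors that would mask them.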